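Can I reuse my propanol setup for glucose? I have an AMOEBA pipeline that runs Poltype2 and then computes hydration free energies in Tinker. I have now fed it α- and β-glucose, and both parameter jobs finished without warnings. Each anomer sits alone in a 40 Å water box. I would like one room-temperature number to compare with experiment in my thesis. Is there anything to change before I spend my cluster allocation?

The standard recipe multiplies hydroxyl oxygen quadrupoles by 0.7 or 0.6, a small-alcohol correction that transfers badly to glucose. Those quadrupoles help represent lone pairs, so every hydroxyl ends up holding water too weakly. Expect an answer roughly 4–6 kcal/mol less negative than the usual reference of −25.5.

The essential change is to keep them at 100%. Compare your final file with the unscaled multipoles, and if they were reduced, divide each affected component by the factor used. Add no scaling to the hydrogens, and leave your propanol model as it is.

Then run three replicates per anomer, take the uncertainty from their spread, and weight the results 36% α and 64% β. Glucose barely evaporates, which makes the reference uncertain, so also look for about 11 hydrogen bonds to water, using a 3.5 Å donor–acceptor cutoff and angles above 145°.

If your thesis later goes beyond about 0.5 mol/kg, validate again. Concentrated glucose diffuses too slowly with either setting, and full quadrupoles make that worse.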